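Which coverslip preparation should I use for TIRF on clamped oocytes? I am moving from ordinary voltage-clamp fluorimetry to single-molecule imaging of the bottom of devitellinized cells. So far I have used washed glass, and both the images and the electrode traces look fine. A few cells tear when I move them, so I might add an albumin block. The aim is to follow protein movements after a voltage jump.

Use a cushion of high-molecular-weight polyethylenimine (PEI), because your coating also determines whether the imaged membrane is clamped. Peeled membrane seals to glass, leaving a resistive path for charging current. That patch responds late and may never reach the command during short pulses, even with perfect electrode traces.

Albumin leaves the membrane just a few nanometres from the surface. Hydrated PEI maintains a conducting, saline-filled space within the approximately 100 nm that TIRF illuminates. Don't rule it out because it is cationic like adhesive coatings.

For scale, τ ≈ resistivity × capacitance per area × contact radius²/(6 × gap). With a 200 µm radius, widening the gap from 5 to 50 nm shortens charging from around 10 ms to around 1 ms, ignoring folds.

1. Piranha-clean the glass, adding three parts 30% hydrogen peroxide slowly to seven parts concentrated sulfuric acid. Do this only with training, protective gear and a fume hood. Exclude organics and never cap the vessel.
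2. Wash with plenty of water and keep the slips submerged.
3. Immediately before use, blow one dry with nitrogen and mount a cured silicone well.
4. Mix 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, at about pH 7.4.
5. Fill the well for 30 minutes with 750 kDa PEI in that saline. Use about 8.6 mg/mL, meaning 200 mM interpreted as monomer units.
6. Flush extensively with saline, leaving the well filled.
7. Shrink an oocyte in hypertonic solution, devitellinize it and set it on the coating.

Next, compare the undersides of di-8-ANEPPS-stained cells on PEI and uncoated glass. You want charging several times quicker than your quickest transition. Otherwise, modify the coating or make the footprint smaller. Check also that you still see single molecules whose average matches the macroscopic signal.

Evidence is limited: cushion thickness, submillisecond performance and the merits of other coatings remain unsettled. Back up fast rates with cut-open voltage-clamp fluorimetry.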